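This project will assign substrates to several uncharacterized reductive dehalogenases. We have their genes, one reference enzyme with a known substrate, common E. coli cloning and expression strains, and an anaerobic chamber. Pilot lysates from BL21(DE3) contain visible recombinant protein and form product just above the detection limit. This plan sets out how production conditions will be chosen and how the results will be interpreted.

We will first move the reference enzyme to trc-driven expression in DH5α. This can give much more activity than BL21(DE3), even without added B12 transport, and a weak system would leave negative screens uninterpretable.

We will also introduce btuCEDFB on high-copy pRSFDuet. Its T7 promoters do not oblige us to use a DE3 host, since it can roughly double cobalt loading and activity in DH5α.

Cultures will receive 1 µM hydroxocobalamin, iron and cysteine, with anoxic induction overnight at 15 °C using 1 mM IPTG. The primary outcome will be product per amount of cells in anoxic assays containing titanium(III) citrate and methyl viologen. Protein yield includes inactive enzyme and will not determine the ranking.

Because support for these choices is limited, we will compare both hosts with identical plasmids and include an empty helper vector. An iron-sulfur assembly strain will take priority if one becomes available.

Screening will begin once the host is settled. For each purified enzyme, we will report occupancy (mol cobalt/mol enzyme) and specific activity divided by occupancy.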